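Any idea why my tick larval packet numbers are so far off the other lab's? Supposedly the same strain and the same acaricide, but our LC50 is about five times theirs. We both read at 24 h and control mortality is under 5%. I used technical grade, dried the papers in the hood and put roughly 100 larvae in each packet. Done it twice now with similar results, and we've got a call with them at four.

My best bet is a difference in how the papers are dosed. Two similar runs with good controls suggest something systematic, and fivefold is more than I'd put down to ordinary variation. I'd compare these on the call, in this order:

1. Check what each lab's concentration means. Ask whether they used technical or formulated material, corrected for purity, and quoted the concentration in the oil or in the whole mixture. With the usual two parts trichloroethylene to one part olive oil, that last point alone gives a threefold difference. Convert both results to micrograms of active ingredient per square centimetre.
2. Compare paper, oil, volume and drying. A typical method uses about 0.67 mL on a 7.5 by 8.5 cm paper, dried for one to two hours. Paper type and oil affect availability, and prolonged drying or storage can lose some actives. Amitraz is especially awkward and is usually tested on nylon.
3. Ask what they count as dead. If they count larvae that can't walk as dead while you count any leg movement as alive, your LC50 will be higher, especially with pyrethroids. Agree on one rule using a shared video.
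4. Consider your stock. Old or incompletely dissolved material would give the same high result twice, so check the expiry and make it fresh, ideally from their lot.
5. Compare the larvae and incubation. Typical conditions are larvae aged 14 to 21 days, 27 to 28 °C and 85 to 90% humidity. Ask about colony history too, since separately maintained lines can diverge.

Before four, recheck your dilution arithmetic and have your raw counts, slopes and confidence limits ready. Propose swapping treated papers, with each lab testing both sets on its own larvae. If the difference follows the papers, it is chemical or preparation. If it stays with the lab, it is scoring, incubation or ticks, and exchanging larvae, or testing them in one lab, is the next step.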